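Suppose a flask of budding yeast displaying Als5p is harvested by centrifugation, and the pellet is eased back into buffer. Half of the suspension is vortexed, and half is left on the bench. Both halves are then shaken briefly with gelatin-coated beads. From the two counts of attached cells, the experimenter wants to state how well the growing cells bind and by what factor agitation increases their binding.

Assay never-centrifuged cells directly from a culture grown in buffered medium, and call their binding U.

Because force activates Als5p, pelleting and resuspension multiply binding by p, and vortexing multiplies it by a further v. The existing counts are therefore S = pU and V = vpU. Their ratio gives v, leaving U unknown. Since p can approach two, S may seriously overstate the baseline.

Measure all three in the same medium, and report U as baseline and V/U as total activation. Evidence on p is limited, so calculate your own S/U, accepting a transfer procedure only when that ratio is near one.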